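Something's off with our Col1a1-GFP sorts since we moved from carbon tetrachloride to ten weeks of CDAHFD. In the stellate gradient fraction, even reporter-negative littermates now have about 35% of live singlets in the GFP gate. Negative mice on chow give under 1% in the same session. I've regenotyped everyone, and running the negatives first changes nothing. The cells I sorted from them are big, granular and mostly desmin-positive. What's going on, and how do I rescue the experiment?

This is almost certainly autofluorescence. CDAHFD livers yield hypertrophied cells whose abundant retinoid droplets emit broadly, including in the GFP channel. The desmin staining suggests that your false positives are mostly real stellate cells, but check CD45 and F4/80, since lipid-laden macrophages can look similar.

Reset the gate using CDAHFD-fed negative littermates, since chow controls no longer match your background. Plot GFP (about 530/30) against an empty neighboring channel off the same 488 nm laser, such as 585/42. Autofluorescent cells should form a diagonal, with true positives displaced toward GFP. Draw a slanted gate that admits under about 0.5% of the matched negatives, because simply raising the threshold loses dim positives. Exclude CD45-positive, CD31-positive and dead cells with bright far-red dyes, gated against unstained CDAHFD cells because the autofluorescence reaches far-red too. Keep scatter gates generous to retain granular stellate cells. They are fragile, so sort on the day of isolation with a 100 µm nozzle.

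Pilot this with one negative and one reporter mouse on the diet, checking sorted fractions by qPCR for GFP and Col1a1. If the populations still overlap, use a spectral sorter with autofluorescence extraction. Failing that, sort lineage-negative cells by PDGFRβ or retinoid fluorescence and measure activation afterward. PDGFRβ may miss hypertrophied cells, while retinoid gating mixes them with quiescent ones and misses highly activated cells. For fixed endpoints, try far-red anti-GFP staining against matched negatives.

If you culture the cells, add penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) to every buffer from digestion onward and inspect daily, since these livers may carry gut bacteria.

Treat earlier CDAHFD sorts as mixed populations, though you may rescue their percentages by regating if the neighboring channel was recorded.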